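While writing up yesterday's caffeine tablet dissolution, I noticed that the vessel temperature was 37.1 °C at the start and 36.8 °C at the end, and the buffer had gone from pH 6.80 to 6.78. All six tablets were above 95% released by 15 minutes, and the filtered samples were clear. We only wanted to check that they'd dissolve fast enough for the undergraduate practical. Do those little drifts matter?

No, neither drift matters. Both temperatures are within the usual pharmacopoeial range of 37.0 ± 0.5 °C. The pH change of 0.02 is within the usual ± 0.05 tolerance for the medium, and about what you'd expect from reading the same buffer twice. Caffeine is also essentially un-ionised at this pH, so its solubility wouldn't be affected.

With all six tablets above 95% by 15 minutes, they're easily fast enough for the practical. You could write: "All six tablets released more than 95% within 15 minutes (36.8 to 37.1 °C, pH 6.78 to 6.80)."

If the students are going to plot a dissolution curve, have them sample early, say at 2, 5, 10 and 15 minutes, so they catch the rise before it levels off.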